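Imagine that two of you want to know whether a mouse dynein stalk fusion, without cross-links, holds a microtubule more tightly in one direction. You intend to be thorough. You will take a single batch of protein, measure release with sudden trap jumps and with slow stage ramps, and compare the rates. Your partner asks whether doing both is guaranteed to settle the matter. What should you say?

Compare the rates, direction by direction, only at forces where both assays give you enough events. Everything hangs on that, and it isn't guaranteed. Ramps break this bond at roughly one piconewton, so jumps made only at much higher loads leave you undecided.

With good overlap, expect matching backward rates and faster forward release in the jumps. That tells you the protocol matters, though it doesn't tell you whether loading, sampling or analysis is responsible. So plan low-force jumps, and when the curves disagree, publish both and call the asymmetry protocol dependent.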